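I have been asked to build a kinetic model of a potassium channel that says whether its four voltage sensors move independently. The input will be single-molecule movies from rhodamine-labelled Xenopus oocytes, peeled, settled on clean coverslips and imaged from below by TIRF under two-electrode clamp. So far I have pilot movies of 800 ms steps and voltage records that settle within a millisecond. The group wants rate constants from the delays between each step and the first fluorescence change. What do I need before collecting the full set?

Those delays will include charging time, because membrane sealed against glass charges slowly whatever my electrodes report. I could mistake that lag for cooperativity. Albumin would reduce sticking but add only nanometres. I need a hydrated, conductive cushion within the roughly 100 nm evanescent field, and polyethylenimine provides one despite its positive charge. I will coat clean coverslips for 30 minutes (molecular weight 750,000, about 8.6 mg/mL in saline), rinse extensively and keep them wet. Submillisecond clamping is unproven, so I will time the underside's charging with di-8-ANEPPS before fitting rates.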